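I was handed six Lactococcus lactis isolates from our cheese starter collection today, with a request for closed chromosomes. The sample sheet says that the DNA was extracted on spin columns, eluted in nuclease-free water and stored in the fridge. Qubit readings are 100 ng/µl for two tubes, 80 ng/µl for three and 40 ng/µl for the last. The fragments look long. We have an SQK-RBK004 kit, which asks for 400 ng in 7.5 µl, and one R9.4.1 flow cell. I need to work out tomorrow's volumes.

Whatever liquid holds the DNA goes into the transposase reaction too, so I should check that before doing any sums. If these were in Qiagen EZ1 elution buffer, I would stop at 2 µl each and accept less DNA, because larger volumes reportedly inhibit the preparation. But the sheet says water. There is no elution buffer to carry over, so I can use the whole 7.5 µl and follow the ordinary calculation.

First, I divide 400 ng by each concentration, take that volume or 7.5 µl, whichever is smaller, and make up any remainder with nuclease-free water.

The two tubes at 100 ng/µl each need 4 µl of DNA and 3.5 µl of water. The three at 80 ng/µl each need 5 µl of DNA and 2.5 µl of water. The tube at 40 ng/µl would need 10 µl, which will not fit, so I will use 7.5 µl undiluted.

Next, I multiply back to check the masses. Five reactions get 400 ng and the sixth gets 300 ng. That last one does not worry me, since roughly 125 ng can be enough to close a bacterial chromosome with this kit. I see no reason for a bead cleanup, which would cost time and some DNA.

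Then I will give each isolate its own barcode, pool them and load the flow cell according to the kit instructions.

After the run, I will look at each barcode separately, aiming for at least 50× coverage. Coverage under about 30×, a mean read length under 2 kb or a read N50 under about 3 kb would make closure doubtful. I will assemble with Flye and try another assembler on anything left open, remembering that repeats can defeat even a good library.

Tomorrow's preparation goes ahead with the standard volumes above.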